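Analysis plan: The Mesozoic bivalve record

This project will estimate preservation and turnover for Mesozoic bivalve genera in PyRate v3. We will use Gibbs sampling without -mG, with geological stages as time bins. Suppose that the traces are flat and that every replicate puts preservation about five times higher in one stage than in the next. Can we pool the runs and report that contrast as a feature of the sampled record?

We can, because a time-variable Poisson model is meant to give each stage its own rate. The worrying behaviour on some large bivalve and brachiopod genus datasets involves Gibbs sampling with -mG, where posterior values occasionally leap after many iterations. Less certainly, steady-looking replicates may also give very different rates for the same bin. Our runs omit -mG, and the supposed contrast lies between stages, with all replicates agreeing about it. It is no sign of failed convergence, so the standard workflow applies.

1. We will generate ten replicates with randomised fossil ages, so that the final intervals include dating uncertainty.

2. We will confirm the choice of preservation model with -PPmodeltest and use -pP 1.5 0 for the time-variable Poisson model.

3. Each chain will run for 10 million iterations, with the first million removed as burn-in. We will continue any chain until its effective sample sizes are above 200.

4. As a routine check, we will view complete traces and superimpose the replicates' rates for each stage. Only a large disagreement within a stage would call for rerunning the two most different replicates with fresh seeds on the same ages. A rise or fall shared by all ten needs no such rerun.

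5. To resolve diversification more finely, we will export mean origination and extinction times with -ginput, run LiteRate for 200 million iterations, and combine replicates after burn-in. Should empty bins cause LiteRate to fail, we will use the Gibbs rates.

6. Our methods section will explain that preservation varies through time in this model but is shared by all genera within a stage, so real differences among lineages go unmodelled.

With flat traces and matching replicates, we will pool the samples and report the fivefold contrast, giving a credible interval for each stage.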